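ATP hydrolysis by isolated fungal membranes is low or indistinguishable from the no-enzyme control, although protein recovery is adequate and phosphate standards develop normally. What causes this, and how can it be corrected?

The likeliest cause is deactivation of the plasma membrane H+-ATPase during harvest, since washing away glucose lowers activity within minutes. Incubate cells in 2% glucose for 10 minutes at 30 °C just before lysis, and include glucose in the lysis buffer. In crude yeast membranes, storage at −20 °C can remove what activity remains, even with glycerol, so assay on the day of preparation.

Next, check the assay. Use pH 6.5, 5 mM ATP and 5 to 10 mM magnesium, with no vanadate carried over from inhibitor cocktails. High blanks call for fresh ATP and prompt reading, because acid hydrolyses ATP.

Otherwise, suspect damage or sealed vesicles. Work cold with protease inhibitors, check any aliquots stored at −80 °C against their fresh activity, and titrate in a little lysophosphatidylcholine to expose hidden sites.

Running known active membranes alongside is the quickest test. If they fail too, fix the assay. If they work, remake yours and assay them fresh.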